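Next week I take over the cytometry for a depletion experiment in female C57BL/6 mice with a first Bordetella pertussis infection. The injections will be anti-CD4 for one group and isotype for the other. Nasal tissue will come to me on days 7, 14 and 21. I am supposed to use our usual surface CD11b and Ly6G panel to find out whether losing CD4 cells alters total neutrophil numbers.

Hearing about depletion in this model makes me pause over the panel. Injected anti-Ly6G covers the epitope that a surface stain needs. Given repeatedly with a secondary antibody, it also lowers Siglec-F+ neutrophils in the nose more dependably than Siglec-F− neutrophils. Labs do not all see the same thing, so in that experiment I would stain Ly6G intracellularly and check both populations for myself.

But our depleting antibody is against CD4. No mouse will receive anti-Ly6G, so the epitope will be free and ordinary surface staining will identify the neutrophils.

Would I need to split them anyway? The question is simply whether their total changes. I will not be claiming that neutrophils were removed, or that some outcome happens without them, so a combined number answers what was asked.

I will gate live CD45+ CD11b+ Ly6G+ cells, calculate absolute numbers, and compare anti-CD4 mice with the isotype mice from the same harvest. The standard panel stays as it is.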